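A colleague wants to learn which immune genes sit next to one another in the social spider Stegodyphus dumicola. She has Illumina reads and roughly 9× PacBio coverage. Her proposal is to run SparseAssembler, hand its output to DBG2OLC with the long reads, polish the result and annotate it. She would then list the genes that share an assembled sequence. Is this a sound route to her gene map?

The map depends on a step that she should change. Two genes can be called neighbours only when one sequence spans both, and in this spider at this coverage, giving DBG2OLC every short-read contig yields a shorter, more broken assembly than selecting contigs by length and depth. The selection helps even though most contigs are thrown out.

She should plot each contig's depth, meaning its read coverage, against its length. She should then retain contigs longer than 300 bp within a depth window, starting at half to one and a half times the depth typical of long contigs. These become the anchors that DBG2OLC uses to overlap the PacBio reads. Setting `LD 0` prevents reuse of compressed reads from an earlier run. Pilon polishing should still use all quality-passed Illumina reads.

Longer sequences are not proof of more accurate joins, so she should map the long reads back and distrust any gene pairing across a point where several alignments stop together. She should annotate the doubly filtered assembly and report pairs split between sequences as unresolved.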